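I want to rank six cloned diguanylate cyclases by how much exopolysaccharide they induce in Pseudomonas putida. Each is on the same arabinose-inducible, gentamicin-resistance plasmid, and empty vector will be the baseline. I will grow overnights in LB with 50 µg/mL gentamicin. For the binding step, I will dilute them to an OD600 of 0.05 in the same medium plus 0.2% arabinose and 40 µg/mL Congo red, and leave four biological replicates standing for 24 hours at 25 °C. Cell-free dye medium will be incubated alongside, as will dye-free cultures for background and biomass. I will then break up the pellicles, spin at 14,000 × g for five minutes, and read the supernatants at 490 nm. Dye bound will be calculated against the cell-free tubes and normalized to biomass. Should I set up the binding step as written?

My calculation counts any dye missing from the supernatant as dye bound by the culture. The dye-free cultures cover absorbance from medium and bacterial pigments, and the spin should clear cells and pellicle fragments. Congo red also binds some proteins, so it is an imperfect measure of polysaccharide, but that is a familiar limit for a comparative screen. Can anything else in these tubes bring the dye down?

Congo red carries two negative sulfonate groups and readily stacks into aggregates, while gentamicin carries several positive charges near neutral pH. My concentrations work out to about 57 micromolar dye and roughly 100 micromolar antibiotic, so there is more than enough positive charge to pair with all the dye. The salt in LB will weaken that attraction, but I cannot rely on it to prevent precipitation over 24 hours. Any insoluble complex would then pellet at 14,000 × g along with the cells.

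The cell-free tubes contain gentamicin too, but they correct for this only if the same amount precipitates with and without bacteria. That seems unlikely. Growth makes LB more alkaline, reducing gentamicin's charge, while cells and matrix bind the antibiotic and the resistance enzyme modifies it. My reference could lose as much dye as the cultures, or more, giving compressed or even negative binding values. Dividing that error by different biomasses could reorder the cyclases, and four replicates would simply reproduce it.

I am unsure how extensive precipitation would be, but it is plausible enough that I would not run this as written. Simply dropping gentamicin during growth could favor plasmid loss in the most burdened strains. Instead, I will grow and induce with gentamicin but without dye, harvest cells and pellicle together, wash gently, and bind Congo red for a short, fixed time in antibiotic-free buffer. This ranks the matrix that stays with the pellet, as my original spin would have. I will also compare spun and unspun cell-free dye buffer to confirm that the reference stays dissolved.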